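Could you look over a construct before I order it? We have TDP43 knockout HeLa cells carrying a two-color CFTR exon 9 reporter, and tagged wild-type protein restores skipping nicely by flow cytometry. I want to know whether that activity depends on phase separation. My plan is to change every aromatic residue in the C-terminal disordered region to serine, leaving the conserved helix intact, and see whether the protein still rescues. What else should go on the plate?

I would change the mutant first. Keeping the helix will not protect splicing, because two tryptophans in its disordered flank support skipping, even though droplets form without them. Your construct would probably fail, and you would wrongly blame lost condensation.

1. Change only the phenylalanines in the C-terminal disordered segments to serine. Keep the tryptophans, tyrosine and helix. This should block condensation while largely preserving skipping.
2. Mutate the two flanking tryptophans in a separate construct, which should condense but splice poorly.
3. Compare foci at matched nuclear concentrations. Confirm with purified full-length protein, with and without RNA, up to and beyond the physiological level of roughly 5 micromolar.
4. Plate both mutants beside wild type, a disordered-domain deletion and an RNA-binding deletion. For each cell, divide the skipping-dependent signal by the constitutive signal, and plot this against tag abundance.
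5. Check endogenous exons in stable lines with near-physiological expression, since the reporter can exaggerate defects.

Rescue by the soluble mutant argues against a requirement for condensation, although submicroscopic assemblies remain possible.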